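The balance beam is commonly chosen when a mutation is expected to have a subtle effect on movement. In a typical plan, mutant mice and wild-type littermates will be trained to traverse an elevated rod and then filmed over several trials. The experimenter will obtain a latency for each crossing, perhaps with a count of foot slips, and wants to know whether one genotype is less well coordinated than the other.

Score every trial as a walk, a crawl or a failure, on several beam diameters, in addition to recording latency and slips. A stopwatch treats all completed crossings alike, yet in at least one mildly impaired line, mice often keep up a normal pace by crawling.

Define the categories in advance and apply them blind to genotype. One reasonable rule treats dragging the belly or gripping the beam's sides as crawling, and falling, jumping or needing rescue as failing. Give three trials each at 12, 10, 8 and 6 mm, and calculate for every mouse and diameter:

Walking success = trials walked ÷ trials attempted.

Laboratories do not all see the same picture. Some lines crawl slowly, and some deficits emerge first on the thinnest rod. Test your own line by comparing latencies across genotypes and styles on each beam. Although poor coordination is the likeliest source of crawling, fear, motivation and physique may play a part.

When mutants are plainly slower or slip more, report style beside those measures. When they walk less often at normal latencies, treat walking success as a principal result.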